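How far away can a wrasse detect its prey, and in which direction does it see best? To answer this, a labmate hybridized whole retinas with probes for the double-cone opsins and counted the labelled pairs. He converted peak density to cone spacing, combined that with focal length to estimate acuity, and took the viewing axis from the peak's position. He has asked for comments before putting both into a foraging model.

Both inputs depend on a map that hybridization may have damaged. The procedure appears to remove cones unevenly, and a lowered or displaced peak would understate acuity or misdirect the viewing axis. He should use the label to confirm that these opsins occupy double cones throughout the retina, then count pairs per mm² by morphology in fixed, unhybridized retinas, ideally the partner eyes. Spacing, acuity and axis should all be recalculated from that peak. No standard correction is established, so only comparing the preparations will reveal his shortfall.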